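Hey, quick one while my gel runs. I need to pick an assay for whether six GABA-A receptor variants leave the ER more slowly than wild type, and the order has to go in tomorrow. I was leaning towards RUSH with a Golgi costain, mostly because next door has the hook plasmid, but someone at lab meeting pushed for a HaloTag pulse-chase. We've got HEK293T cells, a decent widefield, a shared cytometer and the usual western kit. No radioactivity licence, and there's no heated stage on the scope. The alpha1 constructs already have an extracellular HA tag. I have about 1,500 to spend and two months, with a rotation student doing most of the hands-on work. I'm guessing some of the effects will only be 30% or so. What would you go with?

I'd go with RUSH, but read it out by surface HA staining on the cytometer. A 30% difference will be hard to resolve by widefield Golgi colocalization in 293Ts, whereas flow gives you thousands of cells, needs no heated stage and is easy to teach.

Check today that next door's hook is luminal, such as streptavidin-KDEL. Then order cloning reagents to put SBP and GFP after the alpha1 signal peptide, keeping the HA, plus biotin, avidin, a far-red conjugated anti-HA, Endo H and PNGase F. That should fit your budget if you clone in house.

Build wild type first and coexpress it with beta2 or beta3 and gamma2, since alpha1 alone stays in the ER. Use excess hook, and mop up biotin in the medium with avidin if retention leaks. Wash that out, release with 40 µM biotin and pilot 0, 0.5, 1, 2, 4 and 6 hours. Stagger the additions so everything finishes together, harvest without trypsin, and stain on ice with a viability dye. Include no-biotin and no-hook controls.

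For the variants, take zero, three points on the rise and one late point, in at least four independent transfections. Gate on matched GFP and compare both half-time and plateau, because fewer receptors arriving doesn't necessarily mean slower transport. Surface arrival also includes steps after ER exit, so check hits by following Endo H resistance after release, which will reveal degradation too.

HaloTag would be better if you mainly suspected degradation or found that the hook disrupted assembly, but it also needs recloning, plus dye and a fluorescence gel imager to follow maturation.

If wild type isn't releasing by week three, switch to surface and total HA flow plus Endo H blots on your existing constructs. You'd lose the rates, but the student would still finish with a useful comparison of all six.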